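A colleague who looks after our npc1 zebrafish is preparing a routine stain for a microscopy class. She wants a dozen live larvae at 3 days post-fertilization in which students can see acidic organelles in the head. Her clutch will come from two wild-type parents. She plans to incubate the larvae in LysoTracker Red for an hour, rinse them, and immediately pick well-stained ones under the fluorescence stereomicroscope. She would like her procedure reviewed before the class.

Her procedure is right for the job. Picking immediately causes trouble when the aim is to separate npc1 mutants from their siblings at 3 days. Freshly stained mutants are only slightly brighter, so that sort uses a 2-hour washout, after which mutant olfactory placodes remain bright and sibling placodes do not.

Both parents here are wild type, so the clutch contains no npc1 mutants and there are no genotypes to tell apart. She is choosing larvae simply because their staining is easy to see, and looking right after the rinses tells her exactly that.

The ordinary steps are as follows:

1. Keep the clutch at 28.5°C until day 3, so that the larvae are at the expected stage for the class.
2. Rinse them twice with fresh egg water to clear away debris.
3. Incubate them for 1 hour in LysoTracker Red diluted 1:1000 in egg water, with the dish in the dark. The dye collects in acidic organelles during this time.
4. Rinse three times in fresh egg water to remove the dye around the animals.
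5. Anesthetize in 0.16 mg/ml tricaine and position the larvae in 3% methylcellulose, with their heads in clear view.
6. Go directly to the fluorescence stereomicroscope and choose healthy, well-oriented larvae with a clear red signal.

She should begin the stain about an hour and a half before the students need the fish, pick her twelve as soon as they are rinsed and mounted, and hand them to the class as planned.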